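Living cells react to being prepared, and we easily mistake the reaction for their nature. Take chick retina cut for electrode recording. A sharp corner tends to start a spreading electrical disturbance, probably through minor injury, that can suppress responses to light. Cutting more pieces the same way just repeats the problem.

Now consider a planning question.

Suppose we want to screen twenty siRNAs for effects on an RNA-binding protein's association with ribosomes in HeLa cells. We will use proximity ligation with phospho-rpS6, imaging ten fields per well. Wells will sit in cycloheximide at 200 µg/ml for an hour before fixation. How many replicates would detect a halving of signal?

Before calculating, look at that hour, in which live cells can respond to our handling and stop doing what we measure. The drug is our corner, and the dots are our light response. Control counts will probably sink towards background, so we could miss real hits however consistent the replicates.

Stopping elongation does not necessarily freeze a regulator in place. This regimen, like emetine, can reduce dots alongside eIF2α phosphorylation, which signals initiation arrest but isn't a proven cause.

So pilot 100 µg/ml for 15 minutes at 37 °C against vehicle. Require matching counts and baseline eIF2α phosphorylation, then calculate replicates from that pilot's variance. Stagger additions so that every well is fixed on time.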